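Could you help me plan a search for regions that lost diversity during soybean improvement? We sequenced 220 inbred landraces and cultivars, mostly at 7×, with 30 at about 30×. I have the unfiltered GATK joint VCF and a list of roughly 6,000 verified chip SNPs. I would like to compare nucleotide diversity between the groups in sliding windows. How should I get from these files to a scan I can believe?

Calls like yours arise from aligning short reads to a reference, and reads from duplicated regions sometimes land in the wrong place. That creates false SNPs, which can fill in the diversity troughs you are seeking. It also damages calls at some perfectly real chip markers.

Your priority is to remove those markers before using the list for variant quality score recalibration (VQSR). Otherwise the model takes their annotations as examples of quality, and retaining 99.9% of them forces a cutoff that many artifacts also clear.

Begin by pulling the annotated chip records from your VCF. Discard a record if it has QD < 2, FS > 60, MQ < 40 or SOR > 3. Confirm on histograms that these limits are sensible, and count the markers remaining.

Declare that reduced set as both training and truth in VariantRecalibrator. For 95% confidence, set the prior to 13, from Q = −10 log10(1 − p). Run it on the whole unfiltered SNP callset using DP, QD, FS, SOR, MQ, MQRankSum, ReadPosRankSum and InbreedingCoeff, and apply the 99.9% tranche.

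Please test the outcome, because this advice rests on limited, indirect evidence. Make two alternative callsets, one by hard filtering alone and one by VQSR with all the chip markers. For this comparison only, exclude SNPs that all three share. Use your 30 deep samples as a benchmark, keeping hard-filtered sites with complete genotypes, at least two copies of the minor allele and no more than 20% heterozygosity. It is an imperfect standard, but good SNPs should reproduce its principal component groups and come near its linkage disequilibrium decay. Fuzzy groups or quicker decay call for a tighter tranche. For extremely divergent material, hard filtering alone may do about as well.

Finally, calculate windowed diversity in each group from the full accepted set, accounting for callable invariant sites, and look for windows where cultivars fall well below landraces.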